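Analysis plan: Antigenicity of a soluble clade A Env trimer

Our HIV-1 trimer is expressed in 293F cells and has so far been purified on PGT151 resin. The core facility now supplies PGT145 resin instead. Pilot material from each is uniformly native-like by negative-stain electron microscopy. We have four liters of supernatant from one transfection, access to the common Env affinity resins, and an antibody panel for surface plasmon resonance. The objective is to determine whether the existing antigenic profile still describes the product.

We will split the supernatant across PGT145, PGT151 and a less selective 2G12 reference, with identical size exclusion afterward. All major epitope clusters will be compared at matched capture, assessing binding level and dissociation separately. No antibody will serve as a normalizer.

Checking only the apex and interface would be insufficient, because each resin selects molecules whose glycans also differ elsewhere, which microscopy cannot show. We provisionally predict reduced VRC01 and PGT121 binding after PGT145. Because support comes from a single genotype, we will test for changes in both directions.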